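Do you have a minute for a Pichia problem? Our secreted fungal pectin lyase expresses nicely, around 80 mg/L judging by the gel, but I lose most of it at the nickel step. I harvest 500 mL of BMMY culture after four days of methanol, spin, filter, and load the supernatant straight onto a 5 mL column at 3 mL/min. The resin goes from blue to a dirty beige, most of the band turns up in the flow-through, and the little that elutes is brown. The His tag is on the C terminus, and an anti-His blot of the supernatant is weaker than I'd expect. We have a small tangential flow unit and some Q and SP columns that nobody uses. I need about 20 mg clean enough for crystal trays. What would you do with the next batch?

I'd concentrate and diafilter the next batch on your tangential flow unit before it sees a column. The colour change suggests that medium components are stripping nickel while pigments foul the resin, and BMMY at pH 6 or below also weakens binding. The faint blot makes a clipped tag the second suspect, although anti-His antibodies vary.

1. Harvest at about 72 hours if the band is already strong. Adding 1% casamino acids and inducing at 20 to 25 °C should reduce proteolysis.
2. Spin, filter and add 1 mM PMSF. Concentrate to about 50 mL on a 10 kDa membrane, then diafilter with five to seven volumes of 20 mM sodium phosphate, 300 mM NaCl, pH 7.5. Filter again, since raising the pH can precipitate medium salts.
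3. Test 1 mL on a little fresh nickel resin, and run the load, unbound fraction and eluate on a gel and blot. Good binding means the medium was responsible. An unbound band that doesn't blot suggests clipping, while one that does suggests a buried tag.
4. If it binds, strip, clean and recharge your column. Load at 1 to 2 mL/min, wash with 20 mM imidazole and elute with a gradient to 300 mM.
5. If it doesn't, use ion exchange. Many fungal pectin lyases are acidic, so check the calculated pI, exchange into 20 mM Bis-Tris at pH 6 to 6.5 and elute from Q with 0 to 500 mM NaCl over 20 column volumes. For a basic protein, use SP in acetate at pH 5, where much of the pigment passes through.
6. Finish with size exclusion and concentrate to about 10 mg/mL.

You start with roughly 40 mg, so grow a litre if you can, since 50% overall recovery is optimistic. Any saved flow-through is worth processing too. If the purified band is smeared or runs high, try Endo H before size exclusion, as variable glycans can hinder crystallisation.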